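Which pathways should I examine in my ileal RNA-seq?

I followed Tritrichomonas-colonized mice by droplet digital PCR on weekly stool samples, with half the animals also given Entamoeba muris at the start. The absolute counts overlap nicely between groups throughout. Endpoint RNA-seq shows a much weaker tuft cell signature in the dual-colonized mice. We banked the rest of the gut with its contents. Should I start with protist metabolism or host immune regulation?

**Best answer:** Start by running your droplet assay on the banked cecal contents. However precisely you count stool copies, they can remain level while cecal Tritrichomonas falls, and tuft transcripts follow the cecal population. Plot each mouse's signature against its cecal copies per gram. If both groups lie on one line, fewer protists may be enough to explain it. Pursue pathways if they separate at similar burdens. Ileal contents amplify unreliably, and cecal succinate can stay high regardless, so neither settles this. The link is correlational and lightly tested, so check your own plot.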